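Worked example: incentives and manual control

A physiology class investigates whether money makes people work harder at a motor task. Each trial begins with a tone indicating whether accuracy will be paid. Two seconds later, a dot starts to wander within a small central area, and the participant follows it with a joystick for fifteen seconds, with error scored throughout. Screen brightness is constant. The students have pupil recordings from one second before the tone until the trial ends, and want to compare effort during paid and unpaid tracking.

Mean pupil size against a pre-cue baseline is suitable here. That measure can fail when the question concerns a brief burst of preparation just before a predictable target. The pupil responds slowly and has barely begun to widen when the target arrives, so its rate of dilation is then more informative.

These students, however, are asking about fifteen seconds of continuous work. The pupil has ample time to reach a level that reflects the effort, and a line fitted to that plateau could be flat in both conditions even if one lay well above the other.

Proceed in the ordinary way. Remove blinks and interpolate short gaps. For each trial, subtract the mean diameter in the 500 ms before the tone from the mean during tracking, using an interval chosen in advance that omits the initial rise, such as seconds 3 to 15. Average these values by participant and condition, then compare paid with unpaid trials using a paired test.

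Check that gaze position is similar across conditions. Larger pupils together with smaller tracking errors would support greater effort, though excitement about payment may also contribute.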